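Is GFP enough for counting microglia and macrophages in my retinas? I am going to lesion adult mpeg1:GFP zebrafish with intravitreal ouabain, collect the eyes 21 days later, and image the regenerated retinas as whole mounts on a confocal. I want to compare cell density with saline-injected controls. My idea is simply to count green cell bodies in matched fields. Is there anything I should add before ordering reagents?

GFP is enough for this. There is a known problem with mpeg1 counts after ouabain, but it concerns days one to three. In fixed retinal sections from that period, the gl23 mCherry reporter can miss macrophage-like cells that L-plastin staining reveals, even though it covers the leukocytes in controls. Anyone counting then should use L-plastin and report leukocytes.

You are collecting at 21 days. The mpeg1:GFP line is adequate for counting in regenerated whole mounts 14–21 days after ouabain, which is exactly your preparation. It is also adequate in unlesioned retina, so both sides of your comparison are covered.

Take z-stacks through the same layers in matched central and peripheral fields, with the same settings for both groups. Step through each stack so that overlapping cells are not merged, and count cell bodies rather than processes. Divide by the field area, then average the fields to get one value per fish. You don't need another antibody for this question, so count the green cells as planned.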